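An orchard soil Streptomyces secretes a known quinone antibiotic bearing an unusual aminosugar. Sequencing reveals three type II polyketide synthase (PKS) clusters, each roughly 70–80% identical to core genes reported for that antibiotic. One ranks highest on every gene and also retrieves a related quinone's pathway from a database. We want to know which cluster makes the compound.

Core genes remain conserved while products diverge, so moderate identity chiefly records descent. Hence the producer may rank lower on every gene and miss the related pathway. The aminosugar, however, requires dedicated enzymes, and bacterial pathway genes usually sit together. Therefore, locate those enzymes across the genome with tblastn. If they accompany a weaker candidate's complete minimal PKS, that candidate explains both backbone and sugar, making the top scorer unnecessary. Provisionally assign it the whole antibiotic. Because findings differ among laboratories, verify this inference by ketosynthase knockout and complementation.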